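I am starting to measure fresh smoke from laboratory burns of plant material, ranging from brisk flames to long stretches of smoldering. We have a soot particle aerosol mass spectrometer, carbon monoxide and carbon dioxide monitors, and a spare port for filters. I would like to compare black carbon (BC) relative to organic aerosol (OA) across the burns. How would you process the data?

The decision that matters most is to end your BC sum at C₄⁺. When fuel smolders, around 90% of the apparent signal can lie in larger clusters, most likely because the laser turns organics into char. A full sum can then be an order of magnitude too large. C₅⁺ is the worst offender, which rules out the common five-ion sum too. These are true carbon ions that need the laser to form, so they survive improved fitting and laser-off subtraction.

Start with high-resolution fits through C₂₅⁺, resolving C₅⁺ from its neighbor C₂H₄O₂⁺. In every burn, assign only the carbon ions at m/z 12, 24, 36 and 48 to BC. Handle organic interference at C₁⁺ by scaling from C₃⁺ with your calibrant's ratio.

Next, add those four signals in nitrate-equivalent mass and divide by the product of collection efficiency and BC's relative ionization efficiency. Recalculate the latter if your calibration included other ions. Take OA from the same laser-on periods to form BC/OA, as the lower laser-off values would bias it upward.

Then graph the share of the C₁⁺–C₂₅⁺ signal carried by C₅⁺–C₂₅⁺ against modified combustion efficiency, ΔCO₂/(ΔCO₂ + ΔCO). Suspect the artifact wherever that share nears 0.9 and C₅⁺ stands out, particularly at efficiencies around 0.8.

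Finally, use your spare port for thermal-optical elemental and organic carbon (EC and OC), covering both kinds of burning. Correct OC by subtracting the vapor collected on quartz behind Teflon. Calculate EC/(1.8 × OC), or use your own OA/OC in place of 1.8. Expect the restricted ratio to track it throughout, and the full-sum ratio only during flaming. Prefer filters to a single-particle soot photometer, which can char organics as well.

That check matters because the approach is not established across instruments or for absolute BC mass. Revalidate it for anything with real large clusters, such as fullerene-rich soot.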